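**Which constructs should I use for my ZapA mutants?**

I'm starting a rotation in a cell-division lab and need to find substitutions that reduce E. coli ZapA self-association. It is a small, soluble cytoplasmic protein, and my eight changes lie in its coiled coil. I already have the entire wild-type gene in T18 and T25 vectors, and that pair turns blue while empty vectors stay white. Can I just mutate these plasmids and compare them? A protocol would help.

**Best answer**

The standard approach is to compare full-length fusions, and its weakness appears with membrane-anchored proteins that associate through a periplasmic domain. Their mutants can stay blue despite impaired binding, possibly owing to high local concentration in the membrane or to periplasmic partners linking them. For those proteins, you would cut off the anchor and express the domain in the cytoplasm.

ZapA is already soluble and cytoplasmic. It has no anchor to remove, so go ahead with the plasmids you have.

1. Introduce each substitution into both the T18 and T25 constructs, keeping the tag positions that worked for wild type. Sequence the inserts.
2. Cotransform each matching pair into a reporter strain lacking adenylate cyclase, such as BTH101, and select for both plasmids. Transform the wild-type pair and empty-vector controls on the same day.
3. Grow several independent colonies per pair and adjust the cultures to similar densities.
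4. Spot equal volumes onto agar containing both antibiotics, X-gal at 40 µg/mL and IPTG at 100 µM. Include the controls on every plate.
5. Leave the plates at 30°C overnight, or longer if the positive control needs it. Compare all spots at one time point, because color keeps accumulating.
6. Run immunoblots on pale or white pairs. An unstable fusion loses signal too, and you need to distinguish that from poor binding.
7. List the variants that consistently lose color at normal protein levels as your candidates for reduced self-association.

As with any plate assay, small affinity changes may go unnoticed, so describe blue mutants as having no detectable defect. If you need the actual oligomeric state, purify the interesting variants and use size-exclusion chromatography with light scattering. To learn whether they affect division, examine cells expressing them separately.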